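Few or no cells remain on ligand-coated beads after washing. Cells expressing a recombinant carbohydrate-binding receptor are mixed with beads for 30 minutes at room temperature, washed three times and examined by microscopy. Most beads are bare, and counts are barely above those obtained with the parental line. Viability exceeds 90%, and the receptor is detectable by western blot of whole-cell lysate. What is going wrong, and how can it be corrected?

The likeliest problem is that too little receptor reaches the cell surface. A whole-cell western also detects protein trapped in the ER, so it does not establish display. The main possibilities, in order, are these:

1. Surface expression is poor. Stain intact, unpermeabilized cells for an extracellular epitope. If signal appears only after permeabilization, check the signal peptide, membrane anchor and any required partner subunit, or try expression at a lower temperature. If only a minority stain, sort them. Harvest adherent cells without trypsin, which can remove the receptor.

2. The buffer prevents binding. C-type lectins need calcium, and sugars or serum glycoproteins in medium can compete. Wash cells into HEPES-buffered saline, pH 7.4, with 2 mM calcium chloride and 0.1% BSA, without EDTA.

3. The beads carry too little accessible ligand. Test them with a fluorescent plant lectin of matching specificity. If staining is weak, recoat at higher density or use a longer spacer.

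4. Washing pulls the cells off. Individual lectin bonds are weak, so examine a sample before washing. If rosettes are present, bind for an hour with slow rotation and use one gentle wash with wide-bore tips. Working at 4 °C also limits receptor internalization.

The quickest way to separate these is to stain live cells for surface receptor and with a soluble multivalent ligand, such as a fluorescent glycopolymer, in the calcium buffer. Include parental cells and a competing sugar control. Absent surface staining indicates a trafficking problem, while good soluble ligand binding points to the beads or washes. Surface receptor without ligand binding suggests misfolding, the wrong glycan or masking by the cell's own glycans. For sialic acid receptors, sialidase treatment of the cells often relieves masking.

If beads still fail, use soluble ligand staining as the assay, or test the purified ectodomain as an Fc fusion on immobilized ligand.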